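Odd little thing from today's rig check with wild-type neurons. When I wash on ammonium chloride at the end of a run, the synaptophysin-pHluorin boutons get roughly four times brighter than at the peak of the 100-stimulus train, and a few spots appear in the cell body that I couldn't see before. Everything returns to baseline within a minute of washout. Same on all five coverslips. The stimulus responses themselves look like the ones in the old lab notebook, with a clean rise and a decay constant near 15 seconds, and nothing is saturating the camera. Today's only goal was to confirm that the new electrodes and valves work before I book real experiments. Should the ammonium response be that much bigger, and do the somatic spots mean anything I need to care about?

Yes, the ammonium response should be that much bigger, and the somatic spots are expected. A 100-stimulus train releases only part of the vesicle population, and some of those vesicles are already being retrieved and reacidified before it ends. Ammonium chloride neutralizes all the acidic compartments at once, revealing the reporter in every vesicle, including the resting pool. A train peak of about a quarter of the ammonium signal is quite ordinary.

The spots in the cell body are reporter in acidic organelles such as endosomes and the trans-Golgi network, where it stays quenched until the ammonium arrives. Just keep them out of your bouton regions of interest.

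Clean stimulus responses with a 15-second decay show that the electrodes work, and the reversible ammonium response on all five coverslips shows that the valves are delivering and clearing solution. Note today's stimulus settings, flow rate and train-to-ammonium ratio as a reference for the new hardware, and book your experiments.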